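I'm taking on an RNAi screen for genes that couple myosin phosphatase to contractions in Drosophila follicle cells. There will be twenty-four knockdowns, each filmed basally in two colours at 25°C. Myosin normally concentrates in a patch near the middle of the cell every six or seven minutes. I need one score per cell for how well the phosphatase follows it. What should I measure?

One score per cell tempts me to measure the entire cell, although the event is local. Everything included beyond the responding site waters down a difference, and anything changing in reverse subtracts from it. Skull repair has this difficulty: a deletion that reduces new bone only at certain surfaces can escape a scan dominated by old bone and unaffected growth.

My responding site is the myosin patch, and the rest of the cell is worse than inert bone, since it supplies the phosphatase that the patch gains. The basal total is nearly constant even in normal cells. Controls would therefore look uncoupled already, and a knockdown that abolished the movement would look just like them. I'd lose the very hits I want.

I'll score the peak cross-correlation between myosin and phosphatase within a small medial square. To begin with, I'll fit it inside the half-maximum contour of time-averaged myosin, hold it fixed relative to the cell, and use one sizing rule for all genotypes. Whole-cell means go alongside, to distinguish redistribution from net recruitment. Before screening, I'll check the controls, which should show a nearly flat total and a local rhythm about a minute behind myosin.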